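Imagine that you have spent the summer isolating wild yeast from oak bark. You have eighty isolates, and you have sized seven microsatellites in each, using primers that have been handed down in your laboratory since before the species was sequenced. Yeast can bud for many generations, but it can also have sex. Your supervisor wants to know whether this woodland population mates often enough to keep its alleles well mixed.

You will want to feed seven columns into the index of association, r̄d. But who told you that they are seven places in the genome? Older panels can contain one marker sitting inside another. Meiosis almost never separates those two, whereas your permutation test separates them every time, and the difference looks like clonality.

How much does that matter? Seven markers make twenty-one pairs. If they are equally variable, one perfect duplicate adds about one twenty-first, nearly 0.05. Discarding clones won't cure that, and extra isolates only make the artefact easier to declare significant.

So begin by aligning your primers to the genome. Wherever markers nest, overlap or adjoin, keep just the one you score most reliably. Now rebuild your genotypes, see that the genotype accumulation curve flattens, and only then clone-correct. Run `ia` in poppr with 999 permutations, with and without correction, and lead with the corrected result. Finally, swap in any partner you dropped. If the signal appears only when both partners are in, you have probably counted the same DNA twice.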